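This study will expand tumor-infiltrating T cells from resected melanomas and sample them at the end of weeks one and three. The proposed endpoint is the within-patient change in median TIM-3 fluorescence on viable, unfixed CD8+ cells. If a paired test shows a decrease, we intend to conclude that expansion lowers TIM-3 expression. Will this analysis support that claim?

The proposed endpoint supports a claim about surface TIM-3 only. In healthy human CD8+ cells given CD3/CD28/CD2 stimulation and IL-2, surface levels decline over time while actin-normalized total protein climbs. Tumor-derived cells may behave differently, so we will check them first.

Each CD8+ sample will be divided between surface staining and an immunoblot loaded by equal cell number, quantified per cell and per actin. Surface and total protein will be separate endpoints. We will conclude that expression decreases only if total TIM-3 per cell also falls.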